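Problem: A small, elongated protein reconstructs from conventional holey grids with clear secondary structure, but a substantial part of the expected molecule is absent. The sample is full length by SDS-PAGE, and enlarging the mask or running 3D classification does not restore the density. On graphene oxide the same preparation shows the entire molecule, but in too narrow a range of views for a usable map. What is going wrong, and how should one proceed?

The likeliest cause is partial denaturation at the air-water interface. On holey grids, one part of the protein unfolds against the surface and averages away while the rest stays ordered. Graphene oxide keeps the molecule away from that surface, but binds it by a preferred face. The main alternative is a flexible domain that the support happens to hold still. Tomography of a few holes will show whether the particles sit at the surface, and recovery of the density with a surfactant would largely settle the matter.

I would first look for an intact minority in the holey grid data, which 3D classification can miss. Return to the full stack, including rejects, remove the well-populated partial classes and repeat 2D classification with more classes until no new complete views appear. Keep even sparse classes showing secondary structure and the missing region, using the graphene oxide classes as a guide. If they add views, merge the intact particles from both preparations, remove duplicates and refine, tightening the selection if that region weakens. If those views are scarce, collect more untilted data in thin ice on holey gold, sized from your intact yield per micrograph.

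Intact classes may be absent or merely repeat the graphene oxide views. In that case, keep the graphene oxide and try 30 to 35 degrees of tilt, ideally on gold grids, with patch CTF estimation and subsequent per-particle refinement. Tilting costs signal, so check that a trial set improves the map. Changing the surface with an amine coating or polylysine, or shifting the pH or salt, may also bring new views.

Alternatively, return to holey grids with a surfactant added just before plunging. Try 4 to 8 mM CHAPSO, 0.01 to 0.05% fluorinated octyl maltoside or about 0.005% DDM. Expect to need several times more protein, often 5 mg/mL or more with CHAPSO, because the surface no longer concentrates it. Collect a few hundred movies per condition and look for full-length 2D classes in a range of views.

Beyond that, fast plunging on an instrument such as the chameleon can reduce the damage, though it does not prevent contact with the interface. If the domain stays absent even with surfactant, treat it as flexible and stabilise it with a ligand, a binding partner or mild crosslinking. Judge the final map by its directional FSC and by continuous density in the recovered region, since the global resolution can look good despite either problem.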